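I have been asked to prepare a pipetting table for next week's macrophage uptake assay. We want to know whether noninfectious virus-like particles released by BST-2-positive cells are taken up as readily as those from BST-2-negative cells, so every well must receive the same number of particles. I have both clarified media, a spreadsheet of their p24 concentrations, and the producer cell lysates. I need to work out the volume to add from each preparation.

Most people would divide the target p24 dose by each concentration and fill in the table. That assumes a nanogram of p24 represents equally many particles in both media, and I cannot count on it. BST-2 tethers particles while free capsid may still escape, so most antigen from the positive cells could be non-pelletable. Media that differ 5–8-fold in p24 can differ by approximately 20–40-fold in particles. I could underdose one group severalfold and mistake that for poor uptake.

The spreadsheet ratio is thus probably the smallest the particle gap could be. I cannot borrow a multiplier, especially as laboratories disagree about this effect. It needs checking in any new preparation, so this is my plan.

1. I will keep an aliquot of each medium and pellet equal volumes at 23,000 g for three hours.
2. I will assay input, pellet and spent supernatant, multiplying concentrations by volumes. The last two must total the first, or a lost pellet could lead me to overdose instead.
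3. For each medium, I will calculate f = pellet p24 / input p24. If the values are similar, the original relative volumes stand.
4. I will calculate the negative-to-positive pellet ratio as spreadsheet ratio × f(negative) / f(positive). Any claim about restriction must also account for lysate Gag, although dosing depends only on what is in the tubes.
5. I will immunoblot a dilution series of the negative-cell pellet against the positive-cell pellet to confirm that ratio. I will compare Gag cleavage too, since our ELISA may underread the precursor.
6. I will fill in the table using volume = desired particle-associated p24 / (medium p24 concentration × f).

Dosing with resuspended, reassayed pellets would be better still, because it reduces unequal carryover of free antigen. Either way, I will note under the table that equal pellet p24 means equal particle numbers only if Gag per particle is comparable.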